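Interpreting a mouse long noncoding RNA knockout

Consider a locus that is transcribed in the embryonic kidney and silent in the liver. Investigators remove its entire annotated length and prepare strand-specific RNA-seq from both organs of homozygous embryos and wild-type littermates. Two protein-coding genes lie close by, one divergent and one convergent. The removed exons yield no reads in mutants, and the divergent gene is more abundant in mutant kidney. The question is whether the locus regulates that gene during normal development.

The customary analysis confirms the knockout from its empty exons and treats the neighbor's change as lost regulation. Its flaw is that a deletion can also create transcripts. Termination signals disappear from both strands, while promoters outside the annotation may survive. An antisense RNA that once ended within the locus can then enter the divergent gene, raising its counts without activating its promoter. An extension in the other direction runs against the convergent gene and may lower it.

The first three steps below matter most, because they expose what count tables hide.

1. Graph uniquely mapped kidney coverage through both coding genes, separating strands and genotypes. Set the scale low enough to see intergenic signal.

2. Establish where wild-type transcripts really begin and end. Search for upstream starts and short antisense RNAs, taking CpG islands as promoter clues. Note those whose promoter survives but whose end is deleted.

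3. Trace them beyond the deletion in mutants, and determine whether signal returns to background before the neighbor.

4. Tally reads by strand in two shared windows: surviving promoter to first breakpoint, and second breakpoint to neighbor. Test the counts between genotypes. Then calculate abundance as reads / (window kilobases × millions of mapped reads) to judge whether the extension could account for the gain.

5. Seek junction-crossing transcripts that join the neighbor by de novo assembly, and verify them with strand-specific RT-PCR or long reads. Do not assume they are translated.

6. Repeat the comparison in liver. Readthrough should follow its promoter's activity, so changes where that promoter is silent may reflect DNA effects, dissection, staging, or linked background.

When readthrough is present, attribute the change to the allele and leave normal function undecided. Evidence for this artifact is limited, and its usual size and causal contribution are unknown, so test it by reinserting a terminator. When adequate coverage reveals no extension, readthrough is unlikely, and the RNA, the act of transcription, and DNA elements remain to be distinguished.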